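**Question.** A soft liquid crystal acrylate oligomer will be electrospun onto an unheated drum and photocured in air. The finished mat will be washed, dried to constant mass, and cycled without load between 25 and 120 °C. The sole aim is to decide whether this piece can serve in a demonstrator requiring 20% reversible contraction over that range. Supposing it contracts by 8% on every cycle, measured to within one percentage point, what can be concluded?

**Model answer.** Shrinkage from escaping solvent is the familiar worry, but drying to constant mass removes it.

The mat's performance does depend on how much order a reaction managed to trap, and slow trapping can make a good material look poor. Such oligomers can retain better alignment and fiber shape when collected near 50 °C, probably because they crosslink sooner. The unheated drum may well have cost this mat some strain.

That would undermine a claim about the best the formulation can do. The decision here, however, concerns one finished piece, tested directly over its working range. Whatever happened on the drum is already included in the measurement, and the shortfall is far larger than the uncertainty. The result can be taken at face value: this mat fails the requirement and should be rejected without further runs.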